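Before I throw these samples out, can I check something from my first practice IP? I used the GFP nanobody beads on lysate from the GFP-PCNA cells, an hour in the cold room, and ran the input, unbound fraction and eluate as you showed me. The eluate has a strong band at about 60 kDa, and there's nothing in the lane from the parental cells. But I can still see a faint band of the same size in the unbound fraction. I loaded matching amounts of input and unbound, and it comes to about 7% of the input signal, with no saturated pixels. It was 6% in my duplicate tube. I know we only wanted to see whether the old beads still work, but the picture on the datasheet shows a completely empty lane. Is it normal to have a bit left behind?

Yes, that's completely normal, and your IP worked well. With only 6 to 7% left in the unbound fraction, the beads removed about 93% of the GFP-PCNA, and your duplicates agree. The eluted band is the right size for the fusion, and the parental lane is clean.

A little usually stays behind after an hour of binding. Datasheets show a best case, and whether a lane looks empty also depends on the exposure and how much tagged protein went in.

The old beads are fine, so you can throw the samples out. Save the image and note the bead lot, bead volume and amount of lysate, so you can use the same conditions for the real experiment.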